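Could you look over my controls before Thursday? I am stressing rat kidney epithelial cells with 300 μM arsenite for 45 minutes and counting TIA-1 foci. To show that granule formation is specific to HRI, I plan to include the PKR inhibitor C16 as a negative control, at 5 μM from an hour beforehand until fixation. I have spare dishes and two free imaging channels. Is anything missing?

Granule counts can collapse while eIF2α phosphorylation stays fully induced, and your C16 schedule can do exactly that. Arsenite's reliance on HRI therefore does not make C16 a safe negative control. Like actinomycin D, it brings HuR and TIA-1 out of the nucleus. These proteins may keep released mRNA soluble, although the evidence is correlative and limited to one line.

I would run vehicle and C16, each with and without arsenite, and use your free channels for HuR and endogenous YB-1. Your priority is mean nuclear HuR divided by mean cytoplasmic HuR in each cell. A drop relative to vehicle indicates relocation.

Score granules with YB-1, since the TIA-1 background will move. Multiply total granule area by the difference between mean granule intensity and surrounding cytoplasmic intensity, then plot that against the ratio. Blot the spare dishes for phospho-eIF2α. If it holds while granules disappear, the block is downstream or parallel.

For your specificity claim, deplete PKR genetically. A lower C16 dose might serve, but first verify that it inhibits PKR and leaves HuR nuclear.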